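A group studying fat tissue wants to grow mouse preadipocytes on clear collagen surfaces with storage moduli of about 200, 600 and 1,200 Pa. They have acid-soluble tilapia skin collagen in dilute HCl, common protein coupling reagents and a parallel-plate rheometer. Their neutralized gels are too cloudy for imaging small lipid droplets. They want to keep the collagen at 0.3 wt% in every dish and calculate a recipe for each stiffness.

Begin with what the rheometer senses. The storage modulus, G′, reflects the junctions that carry load. Neutralized collagen forms fibrils, which carry load but scatter light. If the acidic solution is instead gelled directly with EDC and NHS, fibrils are suppressed and chemical crosslinks supply the stiffness.

With collagen, salt and pH fixed, two variables remain: the EDC concentration and the NHS:EDC molar ratio. Calculating a recipe requires a regular response to EDC, and the customary ratios of 0.5 to 1 lose that linearity. Leaving NHS out makes gels two to three times softer. Therefore set

[NHS] = 0.1 × [EDC].

Next, bound the dose. A network needs a minimum number of links, and 10 mM EDC supplies too few for a stable gel. From 22 to 100 mM, G′ climbs from roughly 150 to 1,500 Pa. It then levels off without falling, so each target in that interval corresponds to one dose.

1. Keep the collagen at pH 3. Dissolve EDC and NHS in water with NaCl to give final EDC concentrations of 22, 50 and 100 mM, with equal salt throughout. Add no neutralizing buffer.
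2. Chill both solutions, combine them to give 0.3 wt% collagen, and shake about 20 times.
3. Spin for one minute at 1,000 rpm and 4 °C, return to ice, and promptly pour 2 mL per 35 mm dish.
4. Leave overnight at 25 °C, then give six 40-minute PBS washes.
5. Measure G′ at 37 °C after 24 hours, confirming that it exceeds the loss modulus throughout a frequency sweep.

Because the slope decreases at higher doses, interpolate between the two calibration points that bracket your target:

C = C₁ + (G′target − G′₁)(C₂ − C₁)/(G′₂ − G′₁).

Here C is the EDC concentration. Expect 600 Pa to need a little over 40 mM. These guide values come from one laboratory's collagen, so let your own calibration decide.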